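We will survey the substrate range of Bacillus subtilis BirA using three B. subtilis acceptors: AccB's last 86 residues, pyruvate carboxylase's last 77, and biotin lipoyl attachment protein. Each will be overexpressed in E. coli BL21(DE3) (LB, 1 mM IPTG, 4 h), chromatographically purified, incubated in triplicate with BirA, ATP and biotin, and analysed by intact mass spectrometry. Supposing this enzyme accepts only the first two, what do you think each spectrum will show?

Your comparison appears to be with calculated unmodified masses, but these proteins have met another ligase before seeing yours. E. coli BirA recognises biotin domains from many species, and its product has the same mass as your enzyme's. That background won't cancel across acceptors, because the host may modify each to a different extent. Rejection by B. subtilis BirA doesn't guarantee rejection by the host.

To make a rejected acceptor look fully converted, though, the host would have to modify most of it. That is unlikely after strong induction in unsupplemented LB. As a rough estimate, tens of milligrams per litre of a 9 kDa protein amounts to several micromolar acceptor, against submicromolar biotin in the medium, limited biotin synthesis and only native ligase levels. I would expect mainly unmodified protein with a minority biotinylated, and ion exchange, if used, may reduce that further. The fraction could be higher for a poorly expressed construct, and even a small peak would mislead if you scored any biotinylation as acceptance.

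The host could also lipoylate the attachment protein. This adds about 188 Da rather than 226 Da, so it is easily distinguished, and it would only hide acceptance if it blocked most of the target lysine, which is unlikely at high expression.

With sufficient enzyme and time, I expect the AccB and pyruvate carboxylase fragments each to show a dominant peak about 226 Da above the unmodified mass, with little starting material left. The attachment protein should remain predominantly at its unmodified mass, allowing for initiator methionine removal, possibly with minor host-derived peaks at +226 or +188 Da. Run an aliquot of each preparation without BirA, and credit your enzyme only with the increase. The biotinylated fraction should rise for the first two and stay unchanged for the third.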